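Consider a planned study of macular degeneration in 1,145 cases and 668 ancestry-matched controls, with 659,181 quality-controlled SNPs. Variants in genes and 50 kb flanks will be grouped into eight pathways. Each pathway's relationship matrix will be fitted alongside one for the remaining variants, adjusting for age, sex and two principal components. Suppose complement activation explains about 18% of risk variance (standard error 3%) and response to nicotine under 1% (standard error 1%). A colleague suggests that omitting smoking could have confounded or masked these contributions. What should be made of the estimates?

Smoking is a strong risk factor for macular degeneration, but to confound a pathway estimate it must also track genotype in that pathway. It cannot change inherited alleles, and ancestry matching plus principal components limits the obvious indirect connection. As a rough, generous estimate, let smoking explain 5 to 10% of liability variance. Even if complement variants explained 1% of smoking variation, that route would supply only about 0.05 to 0.1% of liability. Allowing for its covariance with direct effects, it remains far short of 18%, a figure that fits the large known effects at CFH, C2/CFB and C3.

Masking is more plausible for the nicotine pathway, so it deserves the same arithmetic. If those variants explained roughly 1 to 2% of smoking variation, their contribution through smoking would be about 0.05 to 0.2%, well below your 1% standard error. Adjusting for smoking would remove that mediated contribution rather than reveal it. Adjustment would also reduce residual noise, but only enough to improve precision by a few percent. Variants acting only in smokers would have their effects diluted across the sample, although they would still contribute an average effect if smokers are reasonably common. A modest interaction could therefore be missed, but a large hidden contribution is unlikely.

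I would accept the estimates as they stand. Complement accounts for a substantial share of risk variance, roughly 12 to 24%, although much of that probably comes from a few known loci. The nicotine pathway shows no detectable contribution, with an upper limit of roughly 2 to 3%. That says nothing against smoking itself as a cause of disease. If smoking histories are available, an adjusted fit is a reasonable sensitivity check, but I would expect both estimates to move by less than their standard errors.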